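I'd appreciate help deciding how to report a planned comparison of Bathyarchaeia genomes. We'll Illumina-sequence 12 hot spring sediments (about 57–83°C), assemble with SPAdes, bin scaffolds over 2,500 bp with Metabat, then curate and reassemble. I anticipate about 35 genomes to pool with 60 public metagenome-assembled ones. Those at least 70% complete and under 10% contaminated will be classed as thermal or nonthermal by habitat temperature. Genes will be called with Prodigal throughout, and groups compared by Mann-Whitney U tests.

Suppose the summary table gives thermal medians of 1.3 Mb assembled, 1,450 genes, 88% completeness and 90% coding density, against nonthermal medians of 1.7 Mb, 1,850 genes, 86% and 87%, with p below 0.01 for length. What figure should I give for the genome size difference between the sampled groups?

Assembled length responds to both true genome size and the fraction recovered, so I first ask what equal-sized genomes would look like. The nonthermal figures imply 1.7/0.86, or about 1.98 Mb. Thermal genomes of that size would have to be only 66% complete to yield 1.3 Mb, against your estimated 88%. Marker genes can overlook missing accessory DNA, but a 22-point error confined to one group seems unlikely when both are metagenome-assembled.

Could contamination inflate the nonthermal genomes instead? They are about 31% longer, far beyond what your 10% limit plausibly admits. The 22% lower thermal gene count fits the length difference, although it comes from the same assemblies and isn't independent evidence.

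I would report the sampled thermal genomes as about 25% smaller, at roughly 1.5 versus 2.0 Mb after completeness correction, a difference of about 0.5 Mb. Alongside that, I would give the assembled medians of 1.3 versus 1.7 Mb (0.4 Mb, or 24% smaller), to which your p value applies. For the final table, correct each genome individually before taking medians and retesting.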